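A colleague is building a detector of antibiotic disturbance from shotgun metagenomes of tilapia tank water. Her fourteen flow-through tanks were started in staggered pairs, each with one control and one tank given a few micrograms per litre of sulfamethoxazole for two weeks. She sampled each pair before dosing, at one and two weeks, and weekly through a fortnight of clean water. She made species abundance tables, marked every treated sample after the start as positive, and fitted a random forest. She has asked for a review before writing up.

The positive class needs rebuilding. It records which tanks received the drug, whereas the detector is meant to recognise altered water. Lasting effects are familiar from host microbiomes, but water can lose its shift within a week of washout while skin remains changed. At low doses, the shift may also take two weeks to become clear. Up to three of her four positive dates could therefore resemble controls, encouraging the forest to learn tank quirks and raise false alarms. Shotgun sequencing samples the same continually replaced water as 16S does.

I recommend these steps.

1. Reserve two complete pairs for testing, and make labelling decisions with the other five.
2. Subsample to equal read depth and calculate Bray–Curtis dissimilarities between species profiles.
3. At each stage, compare treated tanks with their same-day partners, because untreated communities drift. Run PERMANOVA with pair as a block, swapping whole-tank labels only within pairs.
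4. Read effect sizes alongside significance. Five pairs cannot give p below 1/16. R² is the treatment sum of squares divided by the total, and is sizeable by chance in small datasets, so compare it with its permuted values.
5. Check whether within-pair distances exceed their baseline values and the distances among controls, remembering that staggered dates can inflate the latter.
6. Label baselines and controls undisturbed. Label end-of-exposure water disturbed if divergence is confirmed. Give washout water "no detectable disturbance" unless excess divergence persists.
7. Exclude ambiguous stages, with particular caution about week one, and retain exposure history as a separate variable.
8. Refit, then see whether scores in the reserved treated tanks climb during dosing and drop afterwards.

The expected timings rest on limited evidence, and low power can hide a residual shift, so her own comparisons should decide. The write-up should not equate control-like water with complete recovery of either the water or the fish.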